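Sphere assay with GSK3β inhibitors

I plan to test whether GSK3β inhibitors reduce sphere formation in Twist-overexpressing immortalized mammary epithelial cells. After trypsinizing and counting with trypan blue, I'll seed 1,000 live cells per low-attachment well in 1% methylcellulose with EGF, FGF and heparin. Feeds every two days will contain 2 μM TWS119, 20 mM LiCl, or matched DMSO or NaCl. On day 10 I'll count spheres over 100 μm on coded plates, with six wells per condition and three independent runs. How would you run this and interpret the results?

I'll start with the methylcellulose, because besides limiting aggregation it makes medium exchange impractical, so feeds become top-ups. If drug arrives only in the feeds, the cells begin untreated and never quite reach the stated dose. An equal-volume first feed would give just 1 μM TWS119. That matters, but I can avoid it by including drug at seeding. Plain liquid feeds would also thin the methylcellulose and let these cells clump, so I'd keep it at 1% in the feeds.

Next I wonder what else the lithium does. At 20 mM it adds roughly 40 mOsm, which NaCl matches, and that is too little salt to gel or precipitate the methylcellulose. DMSO at 0.1% or less should be harmless. However, lithium also inhibits inositol monophosphatase and can slow division, so I wouldn't attribute a lithium-only effect to GSK3β.

Slower division also interacts with the 100 μm cutoff. Halving the cells in a 120 μm sphere shrinks it to about 95 μm, so it could drop out of the count despite having formed. That limits a claim about self-renewal, although the count still measures sphere outgrowth.

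I'd run the assay essentially as planned, seeding verified single cells into full-strength drug, adding small, equal feeds and recording diameters. I'd compare TWS119 with DMSO and LiCl with NaCl. A drop with both would mean they reduce sphere formation, consistent with GSK3 inhibition, though without distinguishing α from β. Before claiming loss of self-renewal, I'd replate equal numbers of live cells without drug and see whether the deficit persists.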